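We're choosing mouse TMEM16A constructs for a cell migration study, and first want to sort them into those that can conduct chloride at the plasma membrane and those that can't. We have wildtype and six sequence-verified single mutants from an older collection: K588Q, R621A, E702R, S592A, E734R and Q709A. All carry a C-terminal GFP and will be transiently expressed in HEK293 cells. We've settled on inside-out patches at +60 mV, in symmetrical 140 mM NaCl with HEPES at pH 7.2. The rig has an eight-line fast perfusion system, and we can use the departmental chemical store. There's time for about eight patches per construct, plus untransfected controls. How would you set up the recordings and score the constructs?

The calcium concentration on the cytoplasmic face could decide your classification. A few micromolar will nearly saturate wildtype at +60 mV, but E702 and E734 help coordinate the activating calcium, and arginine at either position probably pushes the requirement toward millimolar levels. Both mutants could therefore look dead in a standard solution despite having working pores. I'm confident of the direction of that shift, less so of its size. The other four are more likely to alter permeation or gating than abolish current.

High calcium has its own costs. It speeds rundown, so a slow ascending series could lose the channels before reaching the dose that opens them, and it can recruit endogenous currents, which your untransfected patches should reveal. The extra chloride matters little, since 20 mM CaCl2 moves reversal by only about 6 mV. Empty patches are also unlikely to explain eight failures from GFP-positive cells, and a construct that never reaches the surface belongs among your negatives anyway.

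One false negative remains, because a channel could reach the surface with its binding site too damaged for any practical calcium dose. A fair test of the pore should not rely on the function that was mutated, so it is worth asking what else opens it. Principles suggest trying chemically different ions, but only experimental results, so far limited, supply the choice. Cadmium, although weak on wildtype, tends to activate at millimolar levels even in mutants that ignore 10 mM calcium. Strontium loses potency along with calcium.

I would use six lines for zero, 1 µM, 10 µM, 100 µM, 1 mM and 10 mM calcium, one for plain NaCl and HEPES, and one for that solution with 10 mM CdCl₂ and no EGTA. Run the calcium quickly to limit rundown, rinse, and apply cadmium last, checking that its current washes out and that untransfected patches lack it. Sort the constructs as calcium-activated, conducting with impaired calcium activation if only cadmium works, or unresolved if neither does.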